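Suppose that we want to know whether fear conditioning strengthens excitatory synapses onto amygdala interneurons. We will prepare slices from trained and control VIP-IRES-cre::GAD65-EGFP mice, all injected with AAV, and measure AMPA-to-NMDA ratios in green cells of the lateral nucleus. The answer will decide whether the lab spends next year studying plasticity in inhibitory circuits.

That decision rests on whose synapses we measure. In basolateral amygdala slices from these animals, roughly every fourth green cell you patch is a principal neuron. If training changes synapses on those cells, a pooled average could credit the change to interneurons. Even an unequal mix of cell types between the groups could look like learning.

So establish identity before comparing ratios. Stain spare sections from about three mice for CaMKII together with GAD67, and score about 100 green cells in each. Expect around a third to show CaMKII. The fraction with CaMKII and without GAD67 is p, and a first budget for N interneurons is at least N/(1 − p) cells. For 20 per group and p of a third, plan on 30 per group.

At the rig, choose conditions that let you read each cell's firing pattern, and add 0.2% biocytin so that recovered morphology can confirm it. Show principal and unidentified cells separately. Then base next year's project on the comparison between identified interneurons alone.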